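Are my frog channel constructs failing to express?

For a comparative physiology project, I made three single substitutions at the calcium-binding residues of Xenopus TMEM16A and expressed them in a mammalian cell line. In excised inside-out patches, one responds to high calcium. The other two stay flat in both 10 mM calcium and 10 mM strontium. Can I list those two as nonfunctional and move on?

Best answer: That label could write off channels that are present and able to open. Calcium and strontium depend on the same oxygen ligands, so your two negative tests amount to nearly the same test.

Pick a control ion for how little the substitutions weaken it, since the wildtype ranking need not carry over. In mouse TMEM16A, cadmium takes around a thousand times the concentration that calcium does to activate the normal channel. Yet millimolar cadmium opens single mutants beyond the reach of either of your solutions, without any engineered cysteine.

That evidence is for the mouse protein, and cadmium blocks some channels, so verify it in yours. Screen chemically different ions, including cadmium from 10 µM to 10 mM, on frog wildtype and both silent constructs at +60 mV. Dissolve the CdCl₂ in chelator-free 140 mM NaCl and 10 mM HEPES at pH 7.2. If cadmium holds up best, apply 10 mM after calcium on every patch. Reversible current that is missing from untransfected cells indicates working channels with defective calcium activation. Report continued silence as inconclusive.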